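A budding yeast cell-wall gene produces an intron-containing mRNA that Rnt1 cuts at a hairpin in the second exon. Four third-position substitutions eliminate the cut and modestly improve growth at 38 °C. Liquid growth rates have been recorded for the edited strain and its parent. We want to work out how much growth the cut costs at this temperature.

Let W be the parent's growth rate and C the cost of cleavage. The substituted strain grows at W + C − A, where A is any cost introduced by editing. A new splice acceptor feeding spliceosome-mediated decay makes A positive, so subtracting W underestimates C.

Check the four changes for acceptor motifs. A small in-frame tip deletion that stops cleavage, retains protein function and adds no junctions should grow at W + C. If disabling the donor raises the substituted strain to that rate but barely changes the parent, splicing likely explains A. Take C as the deletion's rate minus W.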